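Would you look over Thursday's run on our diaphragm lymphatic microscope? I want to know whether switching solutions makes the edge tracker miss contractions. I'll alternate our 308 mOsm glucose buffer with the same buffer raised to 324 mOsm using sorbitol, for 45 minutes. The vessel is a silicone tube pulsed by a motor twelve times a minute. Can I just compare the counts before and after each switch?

Yes. Sugar choice becomes a problem when living lymphatics set their own pace: sorbitol slows those of rat diaphragm, and high glucose slows mouse popliteal vessels. Your tube's rate is set by a motor, which neither solute can influence, so a changed count indicates a tracking error.

Use your sorbitol solution for the full 45 minutes. Mark each switch, count detected pulses in the minute before and the minute after it, and report missed or extra detections against the expected twelve.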